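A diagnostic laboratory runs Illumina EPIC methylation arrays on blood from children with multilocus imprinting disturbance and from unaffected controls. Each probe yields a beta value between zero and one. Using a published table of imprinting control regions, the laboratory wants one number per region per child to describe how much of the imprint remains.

At an imprinted CpG, one parental copy is methylated. If a fraction f of cells loses that mark, beta is approximately 0.5(1 − f). This holds throughout the real region, wherever the table puts its edges.

Now average k imprinted probes with u unaffected probes. The expected drop from controls is 0.5f × k/(k + u).

Probes are sparse, so a split or truncated entry can reduce k to almost nothing while informative probes sit nearby. Uniform padding can raise u and shrink the drop. The aim is therefore to recover k without adding u.

Plot all reliable probes inside the entries, between them and 1–2 kb beyond. Merge or extend through adjoining probes that repeatedly read near 0.5 in controls and far lower in affected children, ending where that behaviour or the probes end. Apply the same boundaries to everyone, average every reliable probe within them, and report scores and probe counts both ways.

This argument does not show how often array intervals need revision. Selection can also exaggerate loss, so check revised intervals in separate patients.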